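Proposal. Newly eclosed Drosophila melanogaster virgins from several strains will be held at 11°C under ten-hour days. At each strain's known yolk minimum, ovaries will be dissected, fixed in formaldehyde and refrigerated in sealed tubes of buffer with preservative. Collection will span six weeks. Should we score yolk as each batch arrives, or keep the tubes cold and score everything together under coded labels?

Review. Spoilage is the usual concern, but sealed tubes and preservative answer it.

Extra weeks of cold might also suggest escape from arrest, as when zebrafish larvae regain kinase activity despite continued inhibitor. In living flies, yolk appears in roughly half by two weeks, is rarest near three, and returns in about half by six to nine without rewarming, which is why each strain's window matters. Such a rebound needs living tissue, however, and your ovaries will be fixed before they wait.

Choose the second option, which keeps scoring blind and consistent. Shuffle the coded tubes, and count a female as positive if any chamber has reached stage 8.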